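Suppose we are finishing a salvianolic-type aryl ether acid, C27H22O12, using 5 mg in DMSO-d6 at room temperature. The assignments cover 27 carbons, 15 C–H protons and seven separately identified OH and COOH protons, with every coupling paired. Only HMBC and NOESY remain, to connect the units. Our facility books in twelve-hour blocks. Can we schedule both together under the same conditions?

**Best answer:** Connecting units is safe only if the list of parts is complete. In this family, individual C–H signals can sink into the baseline, perhaps through exchange, making a ring appear more substituted than it is. That is when added D2O and warm spectra are useful.

A hidden proton would have to leave a gap in the formula, though. Your 15 plus seven makes all 22, and every carbon is assigned, so nothing remains to be recovered. Book the two experiments together, use the same tube at room temperature, and join the units using your present assignments.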